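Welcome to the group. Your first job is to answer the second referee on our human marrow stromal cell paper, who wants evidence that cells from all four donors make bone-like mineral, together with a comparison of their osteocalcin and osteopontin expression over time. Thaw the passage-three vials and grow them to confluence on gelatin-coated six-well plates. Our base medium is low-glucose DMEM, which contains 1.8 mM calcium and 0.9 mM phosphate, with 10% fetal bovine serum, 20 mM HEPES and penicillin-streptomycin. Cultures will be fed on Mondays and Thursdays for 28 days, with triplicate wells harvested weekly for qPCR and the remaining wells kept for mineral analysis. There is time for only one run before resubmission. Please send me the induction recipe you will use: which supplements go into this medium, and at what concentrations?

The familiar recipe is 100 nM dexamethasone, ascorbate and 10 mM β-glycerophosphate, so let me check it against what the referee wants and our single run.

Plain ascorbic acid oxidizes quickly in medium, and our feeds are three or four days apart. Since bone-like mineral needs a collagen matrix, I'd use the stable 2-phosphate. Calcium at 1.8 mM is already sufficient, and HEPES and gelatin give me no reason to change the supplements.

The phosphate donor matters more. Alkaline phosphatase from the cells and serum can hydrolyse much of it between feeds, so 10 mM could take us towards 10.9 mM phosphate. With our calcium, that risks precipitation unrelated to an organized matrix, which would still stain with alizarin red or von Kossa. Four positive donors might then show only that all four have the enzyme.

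The same enzyme threatens the other half of the referee's request. Phosphate is itself a signal for osteopontin expression, so a donor that hydrolyses the supplement faster could appear to differentiate better. At any dose of β-glycerophosphate, the cells help set their own treatment. To compare four donors over four weeks, I should set the free phosphate myself.

That argument picks the source but not the amount. For that I rely on limited experimental evidence from these cultures, where roughly 3 mM added sodium phosphate supports bone-like mineral, while much higher doses give deposits that look precipitated by their composition. Findings differ between laboratories, so I won't take this for granted in our only run.

I'll supplement the medium from confluence with 3 mM sodium phosphate at pH 7.4, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate, omitting β-glycerophosphate and adding no calcium. I'll measure phosphate in spent medium to check that the donors actually experience similar levels. For the mineral, I'll wash the day 28 layers without phosphate buffer, extract them in 1 M hydrochloric acid, and assay both ions colorimetrically. A calcium-to-phosphate ratio near 1.6 would support bone-like mineral, while one near 1 would point to precipitation, however strong the staining.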